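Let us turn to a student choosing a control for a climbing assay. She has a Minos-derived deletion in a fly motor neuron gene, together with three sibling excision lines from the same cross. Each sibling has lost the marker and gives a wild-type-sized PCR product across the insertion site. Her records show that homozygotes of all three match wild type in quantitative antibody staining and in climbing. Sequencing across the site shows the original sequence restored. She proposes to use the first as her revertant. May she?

Lines like these arise when transposase removes the element and the cell repairs the break. Her PCR examines only the neighborhood of that break, so a chromosome can pass while a change elsewhere leaves it without detectable protein. That is why you never choose a revertant on band size alone. But look at her records. She has already measured the protein, and it is normal, as is the behavior. The hidden loss we would worry about is absent. She can call these precise excisions, take the first as her control, and run the assay as planned.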